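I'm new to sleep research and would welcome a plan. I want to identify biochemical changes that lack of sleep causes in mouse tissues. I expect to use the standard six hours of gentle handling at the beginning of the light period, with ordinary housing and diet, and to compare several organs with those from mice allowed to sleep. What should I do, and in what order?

Start with a balance, since your groups may differ in more than sleep. Freely fed mice can weigh roughly 5% less than usual after this procedure while eating little more. Labs don't all see that, and in some, feeding more than doubles.

First, do a trial run with sleeping controls. Measure food eaten during the six hours, excluding spillage, and weight afterwards. Take baselines four days and one day beforehand. With no change relative to baselines or controls, continue feeding freely.

Second, deal with any extra eating by matching intake or removing everyone's chow for the session, leaving water. Confirm afterwards whether weights agree.

Third, address any weight loss by adding sleepers fasted to an equivalent drop, and record how much they sleep. You could instead supplement an extra deprived group and its own sleeping controls, checking that weight holds. Neither is a demonstrated solution.

Finally, harvest organs immediately, before the mice catch up on food. Flag changes that fasting copies as possibly metabolic. Keeping handling stress in mind, follow up those it doesn't copy or that persist at stable weight.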